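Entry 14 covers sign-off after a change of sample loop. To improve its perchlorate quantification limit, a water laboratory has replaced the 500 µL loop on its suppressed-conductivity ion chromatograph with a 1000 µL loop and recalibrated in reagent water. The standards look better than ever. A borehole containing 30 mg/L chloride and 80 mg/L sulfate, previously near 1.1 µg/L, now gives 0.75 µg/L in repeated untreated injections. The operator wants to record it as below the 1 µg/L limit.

The result fell just when the injection doubled. A bigger loop loads more major anions, whose tail deforms the perchlorate peak. Near 1 µg/L, up to about half the signal can disappear while clean standards improve.

Not every laboratory sees this, so test your system. Spike perchlorate-free water of similar anion content at 1 and 5 µg/L, and run both loops. Divide each response by that of the equivalent reagent-water standard. Keep a volume that is sensitive enough and recovers 85–115% at the lower level.

If both fail and dilution is impractical, use barium/silver/hydrogen-form cartridges. Flush with 15 mL of water, load no faster than 2 mL/min and waste the first 6 mL. Add calcium chloride when calcium is low or unknown. Require a resolution of at least 1.3, process blanks and low spikes alongside, and validate any reporting limit under 1.5 µg/L.

Meanwhile, divide 0.75 by your low-level recovery with the new loop. Any recovery under 75% makes this borehole a probable exceedance, to be confirmed by mass spectrometry or matrix-matched calibration.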